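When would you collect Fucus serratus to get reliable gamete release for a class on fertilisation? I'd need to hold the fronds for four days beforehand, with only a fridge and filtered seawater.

I'd collect between October and December in Britain or nearby coasts, although you can often get good material into February. Go at low tide four days before the class, preferably in calm, frost-free weather, and pick plants soon after they are uncovered.

The sexes are separate, so take fronds from 15 to 20 plants. Look for flat, thickened tips with conceptacles clearly visible against the light. Ripe males ooze orange mucilage and females olive green, but confirm by slicing a tip from each under the microscope. Ripe oogonia contain eight eggs.

Store the fronds damp, since submerging them encourages early release. Rinse in filtered seawater, blot, and wrap each plant in paper towel barely moistened with seawater. Keep them in loosely closed bags at about 4°C, with the sexes apart and away from the back of the fridge, where they might freeze. Four days is well within what they tolerate.

About two hours before class, cut off the receptacles and let them dry somewhere cool for 20 to 30 minutes. Cover the females with cold seawater in good light, allowing an hour or so for eggs to emerge and separate. Keep the males cool in a covered dish and immerse them only 10 to 15 minutes before use, because sperm are best fresh. If release is poor, rinse spare tips for a minute in cold tap water and return them to seawater.

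Use at least three plants of each sex, and add a few drops of faintly orange sperm suspension to each dish of eggs, ideally at 10 to 15°C. Students should see swarming, and often spinning eggs, within minutes. Cavity slides stop the eggs being crushed.

Do a trial the day before. It identifies your best plants and gives you day-old zygotes, which should be starting to form rhizoids for the class.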